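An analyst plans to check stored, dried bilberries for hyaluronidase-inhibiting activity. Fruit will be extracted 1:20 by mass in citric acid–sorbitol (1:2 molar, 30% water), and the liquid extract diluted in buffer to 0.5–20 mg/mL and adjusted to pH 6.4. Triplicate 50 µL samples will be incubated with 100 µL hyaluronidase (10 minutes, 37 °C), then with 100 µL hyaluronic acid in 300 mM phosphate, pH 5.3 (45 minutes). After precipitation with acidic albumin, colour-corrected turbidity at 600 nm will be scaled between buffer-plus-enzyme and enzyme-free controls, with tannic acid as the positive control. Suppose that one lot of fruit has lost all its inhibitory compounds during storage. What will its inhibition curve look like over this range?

The curve should be essentially flat and near 0% inhibition from 0.5 to 20 mg/mL, with no IC50 obtainable. Tannic acid should still inhibit normally.

With no inhibitors left in the fruit, the enzyme digests hyaluronic acid into fragments too small to precipitate with acidic albumin. The samples will therefore be about as clear as the buffer-plus-enzyme control once their colour is subtracted.

The extraction solvent does travel into the assay and is absent from that control, so could it produce inhibition by itself? It is roughly 24% citric acid and 46% sorbitol by mass. Even treating the top dose as pure solvent gives only about 25 mM citrate and 50 mM sorbitol, which fall to roughly 5 and 10 mM in the 250 µL reaction.

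To suppress the enzyme substantially, these would need to acidify the mixture, greatly raise its ionic strength or make it viscous. Adjustment to pH 6.4 has already neutralized the acid. The citrate is a modest addition to the 120 mM phosphate supplied with the substrate, and sorbitol at about 0.2% has negligible effects on viscosity or water activity. Chelation is also unimportant, because the usual testicular enzyme needs no catalytic metal. At the lowest dose, all these amounts are forty times smaller.

The highest points might stray slightly from zero, but the depleted lot will read as inactive.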